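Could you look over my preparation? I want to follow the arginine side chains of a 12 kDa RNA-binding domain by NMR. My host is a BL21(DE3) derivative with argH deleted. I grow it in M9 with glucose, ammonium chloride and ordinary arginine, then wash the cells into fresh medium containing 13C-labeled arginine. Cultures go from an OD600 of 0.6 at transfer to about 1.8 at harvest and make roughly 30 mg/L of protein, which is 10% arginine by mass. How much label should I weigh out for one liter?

Calculate what the cells will consume and add a normal margin.

That calculation falls short in E. coli that can make its own arginine. Despite feedback inhibition, labeling there tends to stay low up to about 40 mg/L and needs 80–120 mg/L to exceed 85%, although results differ between labs. Your host lacks argH, which encodes the last enzyme of arginine synthesis. It cannot dilute the label with arginine of its own, so that threshold is no reason to raise your dose.

1. Confirm that your stock fails to grow in M9 without arginine.
2. Budget for new cells. One OD600 unit is roughly 0.4 g/L of dry cells, of which about 5% is arginine. A rise of 1.2 units therefore needs about 24 mg/L.
3. Add 3 mg/L for the target protein, giving 27 mg/L. Round up to 40 mg/L to cover other consumption and uncertainty in the conversion.
4. For one liter, weigh out 40 mg of free arginine, or 48 mg of the hydrochloride.
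5. At an OD600 of 0.6, pellet the cells and wash them in arginine-free M9. This step matters most, because carryover is your main source of unlabeled arginine.
6. Resuspend them in warm labeled medium, wait 30 minutes, induce and harvest at your usual time.
7. Check the first batch by recording 1H–13C HSQC spectra of it and a concentrated unlabeled reference. Take s as the mean labeled-to-reference height ratio of the methyl peaks, and R as that ratio for each clear arginine Cδ–Hδ peak. The average of 0.011 × R/s approximates the labeled fraction.

If this strain runs short of arginine, growth and protein yield will suffer while the labeled fraction stays high. Raise the dose only if you see that happen.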